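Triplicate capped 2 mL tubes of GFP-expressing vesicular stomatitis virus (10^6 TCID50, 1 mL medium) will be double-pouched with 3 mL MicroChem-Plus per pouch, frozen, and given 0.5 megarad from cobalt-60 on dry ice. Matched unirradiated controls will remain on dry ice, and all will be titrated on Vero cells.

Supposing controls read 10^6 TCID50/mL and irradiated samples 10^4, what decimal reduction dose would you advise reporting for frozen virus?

A fall from 10^6 to 10^4 TCID50/mL is two logs, so 0.5 megarad gives a decimal reduction dose of 0.25 megarad.

That would be an overestimate if the surrounding disinfectant absorbed a substantial share of the radiation. However, cobalt-60 gamma rays, at about 1.25 MeV, are attenuated by only roughly 6% per centimetre of watery material, and some scattered photons still reach the sample. Three millilitres per pouch forms a layer a few millimetres thick, costing perhaps 1–2% of the dose. Even a centimetre-deep pool would change the reduction by only about 0.1 log, less than ordinary TCID50 uncertainty. Shielding is therefore too small to alter the estimate. The capped tubes keep the disinfectant apart from the virus, and the matched controls retain their full titre, so packaging and freezing do not account for the loss.

The straightforward reading holds. Report a D10 of approximately 0.25 megarad (2.5 kGy) for virus frozen in this medium on dry ice, calculated from the two-log reduction at 0.5 megarad.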